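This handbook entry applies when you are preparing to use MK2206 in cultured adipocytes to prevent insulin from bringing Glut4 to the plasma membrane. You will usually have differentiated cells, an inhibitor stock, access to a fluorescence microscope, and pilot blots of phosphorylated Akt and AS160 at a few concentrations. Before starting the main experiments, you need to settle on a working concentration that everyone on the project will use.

Set the concentration by measuring translocation. MK2206 can eliminate this response while leaving substantial AS160 T642 phosphorylation, so increasing the dose until that band vanishes overdoses the cells.

1. **Express HA-Glut4-GFP with and without Akt2-W80A.** This mutant resists MK2206 and provides the specificity control. Keep both proteins near endogenous levels, since overexpression can distort the response.
2. **Serum-starve for two hours.** This lowers background signaling.
3. **Apply vehicle or half-log doses from 0.01 to 10 µM for 60 minutes.** The low doses matter because half-maximal inhibition is expected below 0.1 µM.
4. **Incubate for 30 minutes with or without 1 nM insulin.** Every dose needs its own baseline.
5. **Stain HA without permeabilizing.** Background-corrected HA/GFP then reports surface reporter relative to total reporter. Cells vary, so measure about 50 per condition in at least three experiments.
6. **Select the lowest dose that returns the response to basal.** Calculate (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone), and compare it with a preset tolerance suited to your noise, such as 5–10%. About 1 µM usually suffices.
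7. **Confirm rescue at that dose.** Mutant cells should match the insulin dose-response of uninhibited controls, and the mutant should change nothing without drug. This ties the block to Akt, which a viability test cannot do. Resistance is established only up to 1 µM, so failure above that suggests mutant inhibition or off-target effects.
8. **Use blots only to confirm Akt engagement.** Set no band cutoff, because leftover phosphorylation need not represent any leftover translocation.

These figures come from one mouse adipocyte line, and other laboratories report mixed results, so compare blots with surface staining in your own cells. Titrate afresh for different cells, saturating insulin, shorter pre-incubation or another Akt output. Do not assume that the mutant resists ATP-competitive inhibitors.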